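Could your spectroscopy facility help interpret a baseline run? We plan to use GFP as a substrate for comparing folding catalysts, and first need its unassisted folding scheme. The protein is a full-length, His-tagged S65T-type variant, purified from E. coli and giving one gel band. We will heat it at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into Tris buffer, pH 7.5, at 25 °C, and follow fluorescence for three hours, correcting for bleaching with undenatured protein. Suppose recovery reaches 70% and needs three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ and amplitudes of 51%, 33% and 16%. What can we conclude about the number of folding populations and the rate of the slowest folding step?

Let us turn the rates into half-times, which are about half a minute, four minutes and 33 minutes. These describe the appearance of fluorescence, which requires both a folded barrel and a chemically mature chromophore.

Could the slow phase be a measurement artifact? Three hours covers more than five of its half-times, 16% is a substantial amplitude, and bleaching is corrected. The residual 80 mM urea should barely hinder folding. Aggregation or heat damage may explain the missing 30%, but permanent losses would not themselves produce a rising signal.

Do three exponentials then mean three populations? They need not, because intermediates and reversible traps can generate several phases from one starting population. The fastest rate is plausible for barrel folding, and the middle one for folding limited by proline isomerization.

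The slowest deserves more thought, because half an hour is also the timescale of chromophore oxidation in S65T-type GFP. We usually assume that refolding bypasses this chemistry, since a mature chromophore survives denaturation. However, one gel band does not show that every molecule was mature. A His tag also collects soluble, misfolded GFP that never formed a chromophore. Hot urea would give those molecules a fresh chance to fold and then mature for the first time. In the undenatured control they would remain trapped and dark, so that correction would miss them.

This matters for your comparison, since a catalyst could accelerate folding while leaving an oxidation-limited phase unchanged. Fortunately, oxidation needs oxygen, whereas refolding mature GFP does not.

I would report three fluorescence phases, leave the number of populations unassigned, and provisionally take 0.17 min⁻¹ as the slowest rate attributable to folding. Check this by refolding without oxygen and then admitting air, which should postpone the slowest phase if it reflects maturation. I am sure the present trace cannot establish 0.021 min⁻¹ as a folding rate, though only moderately confident that maturation is the explanation.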